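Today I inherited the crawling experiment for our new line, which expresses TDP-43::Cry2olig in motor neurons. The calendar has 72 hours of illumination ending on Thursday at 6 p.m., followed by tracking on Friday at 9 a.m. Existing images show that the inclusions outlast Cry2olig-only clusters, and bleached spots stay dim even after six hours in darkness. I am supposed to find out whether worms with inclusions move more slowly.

That calendar leaves fifteen dark hours, and our evidence covers six. Inclusions of this kind can look frozen at six hours and dissolve at around twelve. By Friday morning I should expect mostly nuclear fluorescence and few neurite inclusions.

The bleaching result cannot reassure me. Material with a six-hour half-life loses only about 0.2% per minute, which a short recording would miss. Outlasting the control clusters does not establish permanence either.

First, then, I will shift illumination to run from Tuesday at 9 a.m. to Friday at 9 a.m. Until I know our line's lifetime, tracking starts immediately and ends by 3 p.m.

The half-day estimate is qualitative and comes from a low-expression model. Other labs have mixed findings, and ours might last longer, so I need to check directly.

1. I will image at lights-off and 1, 6, 12, 16 and 24 hours later. Each time gets its own cohort, since blue excitation could restart clustering.
2. I will include age-matched unilluminated worms and a Cry2olig-only line. After days of light, even tag-only clusters can take hours to regain mobility.
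3. I will count inclusions within 20 micrometers of the cell body along the neurite. The remaining fraction is R(t) = [N(t) − D(t)] / [N(0) − D(0)], where N is the illuminated mean and D is the unilluminated mean.
4. Where counts fall, I will look for mainly nuclear signal in intact neurons, so that I do not mistake cell loss for reversal.
5. I will book tracking while R is near one and image siblings during each session.
6. I will compare speeds with the same line kept dark, because the fusion is harmful by itself, and with illuminated Cry2olig-only worms.

If we keep an overnight group, I will call it a recovery group. Those worms could remain slow from earlier injury after their inclusions have gone.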